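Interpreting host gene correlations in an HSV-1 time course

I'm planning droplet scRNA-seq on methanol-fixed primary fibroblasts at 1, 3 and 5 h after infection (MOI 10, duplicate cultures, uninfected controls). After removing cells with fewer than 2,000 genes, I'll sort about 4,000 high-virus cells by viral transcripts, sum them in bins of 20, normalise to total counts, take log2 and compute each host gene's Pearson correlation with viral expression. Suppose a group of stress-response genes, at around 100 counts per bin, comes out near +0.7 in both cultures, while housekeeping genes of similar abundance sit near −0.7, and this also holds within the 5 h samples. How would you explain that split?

Let's imagine that our interpretation proved wrong despite agreeing cultures and clean controls, and work backwards. The first suspect is dividing by total counts, because the total includes viral RNA. If the viral share climbs from 5% to 30%, an unchanged host share of the remainder falls by about a quarter. Counting noise at 100 counts is roughly 10%, so dilution alone could give a strong negative correlation. But it pushes all host genes the same way and cannot create opposite signs. Both groups are equally well counted, and the split persists at 5 h, so neither sparse counts nor pooled time points explains it.

Could the stress transcripts simply survive host shutoff better? HSV-1 degrades mRNA through vhs and suppresses host transcription. For a merely stable transcript to gain share, though, the total pool must shrink, with host losses outrunning viral gains. That could contribute, but many stress transcripts are short-lived, so maintaining a rising share more probably needs continued or increased synthesis.

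We should also consider that HSV-1 disrupts transcription termination, letting upstream transcription run into silent genes. This could mimic induction for individual genes, which we can spot from intergenic reads and misplaced 3′ peaks. It is unlikely to select a whole functionally coherent group.

So we would read the split as a real difference in regulation. Stress-response transcripts become enriched as infection advances, most likely through induction, perhaps helped by escape from shutoff, while housekeeping transcripts lose share through shutoff and viral dilution. Renormalising to host-only counts should preserve the stress genes' rise and move the housekeeping correlations towards zero. Absolute changes per cell would need spike-in-calibrated measurements or RNA FISH. Because binning averages away noise, 0.7 overstates the correlation in single cells, and it does not tell us whether these genes help or hinder the virus.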